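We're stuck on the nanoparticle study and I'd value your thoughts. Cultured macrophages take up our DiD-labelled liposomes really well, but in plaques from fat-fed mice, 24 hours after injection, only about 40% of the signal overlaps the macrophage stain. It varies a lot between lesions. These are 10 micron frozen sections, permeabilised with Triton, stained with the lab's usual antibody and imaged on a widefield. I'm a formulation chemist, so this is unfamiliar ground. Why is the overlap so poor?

My best bet is the Triton. DiD sits in lipid and isn't anchored by fixation, so detergent can extract it or move it into plaque fat. In order, I would check these:

1. Processing may be moving the dye. Image a section in PBS, then reimage after staining, alongside a neighbour stained without Triton. If Triton changes the pattern, omit it, and use formaldehyde fixation and aqueous mounting, avoiding acetone and alcohols.

2. Some signal may be autofluorescence, which varies between plaques. Image an uninjected, fat-fed mouse's lesions at identical settings to set your threshold.

3. The measurement may miss real uptake. Endosomal DiD won't coincide with a surface marker, and widefield adds blur. Use confocal stacks and measure DiD within whole cell outlines. Check which antibody you have, since F4/80 and Mac-2 (galectin-3) can miss plaque macrophages that CD68 detects. Mac-2 misses more as plaques advance, which could add to the variation between lesions. If you use either, co-stain for CD68 and see whether the unmatched DiD lies in CD68-positive cells.

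4. The remainder may really be outside macrophages. Liposomes lodge in matrix and necrotic core, and DiD can transfer to lipoproteins. Incubate yours in hyperlipidaemic plasma at 37°C, then separate the fractions to check transfer.

If doubt remains, use flow cytometry on digested aortas or a fixable cargo label. Cultured cells have unrestricted access to particles, so 40% in a plaque could prove a respectable result.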